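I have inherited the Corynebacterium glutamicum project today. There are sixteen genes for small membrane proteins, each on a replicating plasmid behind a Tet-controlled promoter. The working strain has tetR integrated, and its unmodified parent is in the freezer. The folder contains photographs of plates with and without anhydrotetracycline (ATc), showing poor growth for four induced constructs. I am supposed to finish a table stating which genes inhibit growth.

The twelve apparent negatives need the most thought. Inhibition takes a threshold amount of protein, and TetR may keep restraining the promoter in ATc. More inducer or less repressor would not guarantee full expression. The parent strain lets me remove repression altogether, with failure to recover transformants as my readout.

First, I will check on the map that the vector has no tetR of its own and that the promoter needs no activator.

Second, I will electroporate equal amounts of all sixteen plasmids into one batch of parent cells, alongside empty vector, a known inhibitor and a no-DNA control. The same preparations will go into the TetR strain without ATc, where normal yields will exclude bad DNA.

Third, I will plate dilutions on selective agar and divide each construct's colonies per microgram by the empty vector's in that host, then repeat independently. My starting cutoff is 0.01, since a tenfold loss can occur without real inhibition. That guide has a narrow basis in mycobacteria, so I must adjust it to my own scatter and repeat borderline cases.

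Fourth, I will spot tenfold dilutions of the TetR transformants on 0 to 50 ng/mL ATc, with intermediate doses to rank potency, checking that this range suits my controls. I will sample any liquid cultures within hours, before cells with lost or rearranged plasmids can take over.

A reproducible positive in either test goes down as inhibitory, with a note if it appears only without TetR. Missing colonies cannot tell me whether cells died or merely stopped growing. A gene earns "non-inhibitory at the expression achieved" only by transforming and growing normally in the parent and staying negative on induction.

Finally, I will sequence the promoter and insert from parent-strain transformants of each negative to exclude inactivating mutations. For important negatives, I will compare tagged protein with a known inhibitor by Western blot. Finding transcript would not suffice, because protein can stay scarce even without repression.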